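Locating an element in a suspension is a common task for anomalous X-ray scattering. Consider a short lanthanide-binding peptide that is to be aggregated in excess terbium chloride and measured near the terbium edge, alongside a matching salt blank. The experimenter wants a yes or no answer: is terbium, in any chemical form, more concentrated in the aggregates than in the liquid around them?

Such data mislead when a homogeneous-sphere fit is used to count bound ions per peptide. That count runs about ten times too high, and correcting it requires a separate salt phase. Here, however, terbium counts whether it is bound or free, and no ratio is sought. Resonant scattering reports exactly this kind of enrichment. Subtract the blank at every energy, separate the nonresonant, cross and resonant terms, and look for a resonant signal above the noise that follows the aggregates' scattering profile. If it is present, conclude that the aggregates concentrate terbium.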